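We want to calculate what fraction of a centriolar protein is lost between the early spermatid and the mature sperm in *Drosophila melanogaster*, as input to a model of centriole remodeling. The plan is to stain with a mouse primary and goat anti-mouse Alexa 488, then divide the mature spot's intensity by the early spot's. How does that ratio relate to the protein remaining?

A hasty ratio can overstate retention. Each spot contains primary-dependent signal, S, plus secondary-only background, B, so the ratio is (S_mature + B_mature)/(S_early + B_early). Most goat and donkey IgG conjugates label the mature fly sperm's centriolar region by themselves, yet early spermatid centrioles can stay blank. B therefore doesn't cancel, and an early-stage control can miss it. Even complete loss could resemble retention.

Chicken IgY and alpaca VHH secondaries avoid this background. Stain both stages with one of them, and confirm that it leaves mature sperm blank when applied alone before you divide.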